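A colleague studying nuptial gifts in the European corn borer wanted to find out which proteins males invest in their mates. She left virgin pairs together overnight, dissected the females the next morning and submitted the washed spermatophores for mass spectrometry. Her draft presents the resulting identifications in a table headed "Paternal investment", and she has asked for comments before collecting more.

Review: Some entries could be maternal, since washing may leave female secretions behind. Beet armyworm males complete a spermatophore externally when their mate is removed five minutes into copulation, so test whether corn borers do too. Gently separate a few pairs at that point, keep the males alive and compare what they produce with natural spermatophores. Freeze complete specimens promptly, because cleavage can continue without the female, apparently through male enzymes. If the males stop, dissect females immediately after mating. Either way, check identifications against virgin tracts of both sexes.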